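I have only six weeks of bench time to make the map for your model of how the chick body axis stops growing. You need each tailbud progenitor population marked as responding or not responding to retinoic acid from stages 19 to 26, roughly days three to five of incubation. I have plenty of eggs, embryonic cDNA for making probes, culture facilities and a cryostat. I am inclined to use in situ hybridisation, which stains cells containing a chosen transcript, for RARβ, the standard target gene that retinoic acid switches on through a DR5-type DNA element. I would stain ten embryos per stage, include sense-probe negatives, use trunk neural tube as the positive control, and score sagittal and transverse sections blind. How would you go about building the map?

Your model will rely on the blank regions as much as the stained ones, so both need to mean what you think. A stained population is probably responding, although RARβ has more than one promoter and transcripts can outlast their stimulus. A sense probe cannot tell you whether genuine expression currently depends on retinoic acid.

A blank is harder to interpret. A DR5 element works only when receptors, coactivators and accessible chromatin come together at that gene. Tailbud progenitors experience strong FGF signalling, which opposes RARβ expression and declines as elongation ends. Cells could therefore respond through other genes while leaving RARβ silent, and its reliability could change across your stages. Trunk neural tube shows that the probe works, but says nothing about whether the chordoneural hinge or tail mesoderm can induce this gene. Ten embryos scored blind would simply repeat the same misleading blank.

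Missing or misplacing a small population worries me less. The tail curls, but two section planes and that much replication should locate the domains against the notochord and neural tube. You could try an electroporated reporter instead, but patchy delivery would create its own blanks and consume your six weeks.

I would keep in situ hybridisation, but I consider false negatives likely enough to justify two additions. First, spend the opening fortnight making probes and culturing early, middle and late tails for four to six hours with retinoic acid, vehicle or a pan-RAR antagonist, then section them to see where RARβ can rise and fall. Second, stain neighbouring sections for another direct target, such as DHRS3, calibrated in the same explants. Use the remaining month for the stage series. Mark a population as responding where its normal signal falls with antagonist, and as not detectably responding where the markers are normally absent but inducible. Where neither marker moves, enter it in the model as undetermined.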